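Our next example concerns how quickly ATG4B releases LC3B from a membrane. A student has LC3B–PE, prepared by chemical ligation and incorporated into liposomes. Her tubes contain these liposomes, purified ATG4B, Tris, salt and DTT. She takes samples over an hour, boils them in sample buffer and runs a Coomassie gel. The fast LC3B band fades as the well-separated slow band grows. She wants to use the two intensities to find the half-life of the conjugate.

A hasty analysis that discounted part of her fast band as a soluble intermediate would understate how much conjugate remains. Think about where that worry comes from. When we lipidate LC3B enzymatically, ATG7 uses ATP to AMPylate it, and the AMPylated protein can travel with LC3B-II on the gel. In those reactions, we pellet the liposomes, compare equal proportions of pellet and supernatant, and include a control without ATG3.

Now look at her ingredients. The substrate was made chemically, and the tubes hold neither ATG7 nor ATP. Nothing can generate the intermediate, and none was carried in with the substrate. Her fast band is lipidated LC3B, so she can read the whole samples in the ordinary way.

First, she confirms that each aliquot was quenched immediately, and that she has a zero-time sample. She also incubates a tube without ATG4B for the full hour, to check that the conjugate is otherwise stable.

Second, she loads equal volumes and uses a dilution series to establish that the staining is within its linear range.

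Third, she measures both bands in each lane and subtracts the local background. Their sum should stay roughly constant over time.

Fourth, she divides the fast band by the sum of the fast and slow bands. That is the fraction still lipidated.

Fifth, she plots this fraction against time. If a single exponential describes the decline, she fits f(t) = plateau + amplitude × exp(−kt). The plateau allows for substrate the protease cannot reach, such as molecules facing the liposome interior. The half-life of the accessible conjugate is ln 2 divided by k. If the curve has not begun to level off, she extends the time course.

Finally, she repeats the experiment independently and reports the half-life with its uncertainty and the enzyme and substrate concentrations. She has no need for the ultracentrifuge.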